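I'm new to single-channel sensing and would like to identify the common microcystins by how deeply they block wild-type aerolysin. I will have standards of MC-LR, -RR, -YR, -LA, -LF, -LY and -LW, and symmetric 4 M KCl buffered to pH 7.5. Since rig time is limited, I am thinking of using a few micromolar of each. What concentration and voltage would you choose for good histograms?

Work in tens of nanomolar. Heavy loading seems efficient, but it alters the signal itself. You get blockades with two levels that hamper identification and often don't clear. This happens with MC-LR at 2 µM, and with MC-LY and MC-LW at only 50 nM. You can't predict it just from an aromatic residue, since MC-YR and MC-LF are fine at 50 nM.

Always look at the unprocessed current before adding material. If you see steps, dilute and repeat under the same salt and voltage, then retain the lower concentration if the fraction of stepped or stuck events declines. If events are merely rare, but clean and quick to clear, try collecting for longer.

MC-LR, -RR and -YR separate best at 100 mV, but your set includes the hydrophobic congeners. All seven are distinguishable at 160 mV, a workable setting that isn't a proven optimum. MC-RR will contribute two peaks there.

Use 160 mV, with no more than 25 nM for MC-LY and MC-LW and 50 nM for the remaining five.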